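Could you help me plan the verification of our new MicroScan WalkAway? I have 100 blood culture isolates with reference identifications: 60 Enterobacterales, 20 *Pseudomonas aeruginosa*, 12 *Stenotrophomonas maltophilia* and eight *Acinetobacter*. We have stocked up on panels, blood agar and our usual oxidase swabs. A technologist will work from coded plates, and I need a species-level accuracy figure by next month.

Add another manufacturer's oxidase test to your order. Some products call *S. maltophilia* positive where others do not, and entering that result can be enough to produce a different non-fermenter's name. Your swabs could pass ordinary controls and still do this.

Spend the first week comparing the products on *P. aeruginosa*, *E. coli* and about ten confirmed *S. maltophilia* beyond your twelve. Take each pair of readings from one overnight blood agar plate, at the specified times. Choose the product that leaves *S. maltophilia* negative but detects *P. aeruginosa*, and write into the plan that it governs the software entry.

If your swabs give unexpected positives and you must still use them, have the technologist cross-check every positive, which protects the coding. Record both results and accept double positives, as some strains are truly positive.

When a non-fermenter is misnamed, retest oxidase with the second product and recalculate from the existing wells. Report accuracy before and after, with brands and lots. These precautions rest on little evidence, so include how often your products disagreed.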